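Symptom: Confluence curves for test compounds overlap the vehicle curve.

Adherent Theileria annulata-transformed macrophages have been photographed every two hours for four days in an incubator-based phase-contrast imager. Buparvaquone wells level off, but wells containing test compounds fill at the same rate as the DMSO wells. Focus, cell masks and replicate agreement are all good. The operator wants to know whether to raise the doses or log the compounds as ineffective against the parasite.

Explanation: The instrument follows macrophage growth, which can continue normally for days even when parasite load falls about as far as it does under buparvaquone. The remaining parasite may be enough to drive division, although that is unproven. Frequent images and a good control curve cannot reveal this kind of activity.

Remedy: Look at the parasite before changing any dose.

1. Repeat every treatment for 48 hours, including DMSO and 50 ng/mL buparvaquone.
2. Fix the cells and stain with DAPI and an antibody to H3K18me1, which marks parasite nuclei.
3. Count those nuclei in at least 50 macrophages per condition, in each of three experiments. Scoring cells simply as infected or uninfected overlooks smaller schizonts.
4. Compute reduction as 1 − (treated nuclei per cell / DMSO nuclei per cell), and flag drops exceeding three standard deviations of the DMSO controls, whatever the confluence.

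If a compound reduces both parasites and macrophages, test it on uninfected cells for toxicity. Until the counts are available, log growth as unaffected and the effect on Theileria as unknown.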